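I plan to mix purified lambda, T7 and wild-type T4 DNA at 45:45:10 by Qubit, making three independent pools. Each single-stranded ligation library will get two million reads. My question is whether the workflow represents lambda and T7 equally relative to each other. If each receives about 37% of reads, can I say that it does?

One dye is measuring both ordinary and heavily modified material here, and a form that gives less signal ends up oversupplied. T4's glucosylated hydroxymethylcytosine probably has that effect: Qubit appears to report about a third of its mass. Ligation, which avoids the severe loss seen with multiple displacement amplification, then gives it roughly two to three and a half times its nominal share. That could well explain why your other two fall below 45%.

To mislead you, though, the error would have to shift lambda relative to T7. Extra T4 shrinks both shares by the same factor, which cancels in their ratio, and you'll have ample reads. Keep the Qubit pools and divide lambda reads by T7 reads in each. Ratios consistently near one support your conclusion.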